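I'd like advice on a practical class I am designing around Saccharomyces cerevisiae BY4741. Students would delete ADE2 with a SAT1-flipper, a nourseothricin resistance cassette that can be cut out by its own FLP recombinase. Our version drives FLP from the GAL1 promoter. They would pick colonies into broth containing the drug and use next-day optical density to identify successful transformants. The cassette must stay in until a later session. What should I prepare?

The detail that stands out is that students would judge clones in selective liquid while the flipper is still integrated. In the W303 background, cells with a MAL2-driven flipper at SEF1 grow poorly in nourseothricin broth despite growing on nourseothricin agar. Your strain, locus and promoter all differ, and it remains unsettled whether the effect reaches such a combination. If it does, students would mark correct clones as failures. Do the following before term.

1. Make the transformants yourself on YPD (yeast extract, peptone, dextrose) agar. Try 10 and 75 µg/mL nourseothricin, and choose a dose that stops untransformed BY4741.
2. Maintain the colonies on that agar and verify the deletion by PCR.
3. Inoculate one verified clone and BY4741 at equal density into YPD broth with 0, 10 and 75 µg/mL drug. Streak both on plates with the same doses. The drug-free tubes show how well the mutant grows without selection.
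4. Read optical density the next day and the plates after two to three days.
5. If the clone grows well in a broth that stops BY4741, use that broth in class. If good growth under selection occurs only on agar, keep the clone and write the practical around plates. Scraping patches from selective agar is then the first thing to try for extra cells.
6. If an exercise still requires liquid, grow the clone briefly without drug, dilute it, and spread equal volumes on plates with and without nourseothricin. Similar counts mean that students can use short drug-free cultures. Much lower counts on drug mean that they should stay on plates. You can look for excision by testing single colonies from the drug-free plate with PCR primers flanking the cassette.

Order enough selective agar for every group, and have the students identify successful transformants by PCR.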